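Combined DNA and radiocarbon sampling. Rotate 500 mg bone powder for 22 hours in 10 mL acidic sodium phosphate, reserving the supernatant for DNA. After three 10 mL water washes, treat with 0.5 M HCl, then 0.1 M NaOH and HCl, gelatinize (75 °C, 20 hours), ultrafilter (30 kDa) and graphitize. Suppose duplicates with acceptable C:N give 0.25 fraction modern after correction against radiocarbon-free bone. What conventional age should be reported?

Phosphate releases DNA by competing with it for binding sites on bone mineral, while the collagen stays insoluble in the pellet. Could this step leave carbon that shifts the date? Sodium phosphate, unlike EDTA, contains no carbon, and an acidic solution holds very little dissolved carbon dioxide. The water washes remove the buffer, the HCl treatments drive off carbonate, and ultrafiltration discards remaining small molecules. The radiocarbon-free bone corrects for ordinary processing background. At this age, even a 100-year shift would need roughly 0.4% of the final carbon to be modern contamination, which this buffer has no realistic way to supply.

The conventional age uses the Libby mean life of 8,033 years, with fraction modern normalized for isotopic fractionation as usual:

Age = −8,033 × ln(0.25) = 11,136 years BP.

Report approximately 11,140 radiocarbon years BP, where present means AD 1950. Give the one-sigma uncertainty as 8,033 × σ(F)/0.25, where σ(F) is the uncertainty in fraction modern, and list any calibrated calendar range separately.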